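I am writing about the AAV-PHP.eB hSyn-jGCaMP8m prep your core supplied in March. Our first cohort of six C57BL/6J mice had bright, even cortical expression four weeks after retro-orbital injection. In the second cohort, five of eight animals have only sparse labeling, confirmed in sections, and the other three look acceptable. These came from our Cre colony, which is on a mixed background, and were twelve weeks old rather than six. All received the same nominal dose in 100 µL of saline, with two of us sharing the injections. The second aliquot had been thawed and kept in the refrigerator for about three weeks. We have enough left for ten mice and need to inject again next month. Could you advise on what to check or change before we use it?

The mixed background is the likeliest cause. PHP.eB needs the endothelial receptor LY6A to enter the brain, and strains such as BALB/c carry a nonpermissive variant. Segregation in your colony could give just this split between good and sparse animals.

1. Check the colony's ancestry, and genotype Ly6a or stain existing sections for vascular LY6A, using your first cohort as the positive control. If failures track with it, inject only permissive mice.
2. Check whether failures track with the injector, since partial retro-orbital misses are the next most likely cause. If you saved liver, abundant vector genomes despite a sparse brain argue against a miss. Have your more practiced person inject the next cohort.
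3. Dose by weight, since the older mice probably received less per gram. Match the first cohort's vg/kg, which may mean injecting fewer than ten.
4. Three weeks at 4 °C is usually tolerated and would affect all eight similarly. Still, use a frozen aliquot if available, or have the refrigerated one retitered, and avoid refreezing it.

If you can start now, inject one C57BL/6J and two colony mice and examine them at three weeks. For nonpermissive animals, direct cortical injection of this prep bypasses the barrier and uses very little virus. Neonatal intracerebroventricular injection gives broader coverage, while backcrossing to C57BL/6J is the lasting fix.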